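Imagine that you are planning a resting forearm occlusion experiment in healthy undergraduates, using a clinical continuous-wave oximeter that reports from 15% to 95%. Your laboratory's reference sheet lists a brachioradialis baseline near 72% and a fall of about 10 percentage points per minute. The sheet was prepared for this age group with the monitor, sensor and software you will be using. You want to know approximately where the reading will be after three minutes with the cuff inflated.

Most people would multiply the listed rate by three and subtract the answer from baseline. Before joining them, let us ask where that rate came from.

Borrowed slopes cause trouble when they cross between instruments, because reported saturation depends on the tissue sampled and the algorithm. A time-domain system on resting forearm may fall only about 4 points per minute, so a clinical continuous-wave figure could more than double the predicted drop. Working from muscle oxygen consumption can mislead in a similar way.

Our sheet, however, describes the very monitor, sensor and software we will use, on the same muscle in similar people. The ordinary calculation is appropriate. Take 72, subtract 10 times 3, and expect about 42%, provided the early slope continues. That lies comfortably above the display's floor, and there is no reason to scale it toward a time-domain value.

Now run the experiment as usual. Record fat thickness, make sure the finger pulse vanishes, and fit the first minute of decline. Individuals will scatter around your prediction, but 42% is a sensible planning figure.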